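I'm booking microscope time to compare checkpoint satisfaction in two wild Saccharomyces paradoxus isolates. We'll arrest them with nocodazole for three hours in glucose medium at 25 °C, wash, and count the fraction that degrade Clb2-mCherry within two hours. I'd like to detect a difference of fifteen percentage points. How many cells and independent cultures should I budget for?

Sample size depends on what counts as a success, and yours is the restart of a process, standing in for the repair that should precede it. If restraint ebbs during repair, some restarts may come too soon. Replication only makes that mixed count more precise.

Your isolates could degrade Clb2 equally often even though one usually waits for its last kinetochore and the other doesn't. You would then confidently miss the difference.

In S. cerevisiae W303, grown in raffinose/galactose and washed after a similar arrest, Clb2 decline doesn't demonstrate satisfaction. Roughly 60% of full degraders begin with Mad2 still localized, probably because the checkpoint weakens as kinetochores reattach. I suspect the same problem in your isolates, but its size needs measuring.

Book a pilot first, with Mad2-GFP in both. Film from G1, and count as satisfied only full degraders whose Mad2 index at onset is under 1.1 times the G1 maximum. Provisionally allow about 200 cells per isolate across at least three cultures, then set the final numbers from the Mad2-scored fractions and their variation between cultures.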